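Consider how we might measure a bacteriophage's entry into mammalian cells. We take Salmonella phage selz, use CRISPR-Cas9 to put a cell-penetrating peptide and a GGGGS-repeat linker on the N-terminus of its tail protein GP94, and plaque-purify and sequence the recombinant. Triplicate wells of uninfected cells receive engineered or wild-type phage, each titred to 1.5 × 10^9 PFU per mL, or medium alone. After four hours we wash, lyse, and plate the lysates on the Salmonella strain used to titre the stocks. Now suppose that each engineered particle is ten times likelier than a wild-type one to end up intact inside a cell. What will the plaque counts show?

I want to know what differs between these phages besides entry. GP94 is a tail protein, so the fusion could impair adsorption to Salmonella and make each engineered particle less likely to form a plaque. Would that hide the advantage?

Suppose it halves plating efficiency. Reaching 1.5 × 10^9 PFU per mL then takes twice as many engineered particles. With tenfold better entry, twenty times as many end up inside, and half of those form plaques, giving tenfold again. The same efficiency applies to input and output because both are plated on the same strain, so it really does cancel. Slower replication would mainly make smaller plaques, and the uninfected mammalian cells contain no bacterial host in which either phage could multiply. The cancellation could fail if extra particles saturated uptake, but the tenfold advantage per particle is already given. It could also fail if lysis selectively damaged the engineered phage, though I see little reason to expect that from a short fusion under mild conditions. Spiking each phage into blank lysate would check it.

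Next I consider phage left on the outside after washing, since those also form plaques. An equal background in both arms would compress the ratio, while extra sticking by the peptide could raise it. But surface binding is the first step in peptide-driven uptake, so I would expect the two pools to rise broadly together. To erase the difference, a peptide-independent background would have to outweigh the internal phage several times over, which is unlikely after thorough washing. A surface-stripping step would still be needed to assign the exact ratio to entry alone.

I expect roughly ten times as many plaques from the engineered-phage wells as from the wild-type wells, and none from medium alone. Any loss of infectivity from the tail fusion is already accounted for by matching the doses in PFU.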